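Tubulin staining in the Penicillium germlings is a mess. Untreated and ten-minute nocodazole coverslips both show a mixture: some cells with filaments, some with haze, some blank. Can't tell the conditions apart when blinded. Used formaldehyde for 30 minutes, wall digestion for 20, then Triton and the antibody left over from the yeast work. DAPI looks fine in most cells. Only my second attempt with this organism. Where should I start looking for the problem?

Start with wall digestion. Patchy staining in untreated cells suggests uneven antibody access, and DAPI enters whether or not the wall is opened. Leave out nocodazole until the controls stain consistently.

1. Digestion is the likeliest problem, especially with a yeast enzyme such as Zymolyase alone. Use a mix suited to filamentous fungi, such as VinoTaste Pro, and try 10, 20, 40 and 60 minutes on one batch of young, evenly germinated cells. Blanks that disappear with time mean underdigestion, while increasing haze and damaged cells mean overdigestion or proteases. Adding 1% BSA helps protect them.
2. Fixation is next if haze persists throughout. Use fresh 4% formaldehyde in PIPES, EGTA and magnesium buffer at growth temperature. Add it without rinsing first, since cold or delay can disassemble microtubules.
3. The antibody is least likely, because some cells show filaments. If everything is faint, titrate it or try fresh DM1A, alongside a secondary-only control.

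If access stays patchy, try ten minutes in methanol at −20 °C after digestion.

Once most untreated cells show filaments, test the drug separately, since ten minutes of nocodazole at a yeast dose may do little. Some filamentous fungi need hundreds of micromolar for rapid clearing, but Penicillium may not, so if filaments persist, stain a series up to about 350 µM, using a 33 mM stock and matched DMSO controls. Include benomyl at around 5 µg/mL for 30 minutes as a comparison. Score blank cells as staining failures, because real depolymerization should leave a diffuse signal.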